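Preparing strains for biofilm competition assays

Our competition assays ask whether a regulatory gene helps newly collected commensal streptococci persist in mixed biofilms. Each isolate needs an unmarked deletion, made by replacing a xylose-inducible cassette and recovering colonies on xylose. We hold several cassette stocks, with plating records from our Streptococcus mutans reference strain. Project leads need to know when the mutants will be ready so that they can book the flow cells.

1. Hold the booking until selection is demonstrated in each isolate. Reference records cannot exclude total failure, which would leave you without mutants.
2. Sequence each stock's repressor, promoter, ribosome binding site, and toxin gene. One residue can matter a thousandfold: fst-sm with XylR(A7T) selects in S. gordonii, while XylR(A7S) effectively does not, though both suit S. mutans.
3. Check for a matching host antitoxin, because it could protect unedited cells.
4. Insert several variants, including A7T, at the regulatory gene. Existing guidance covers few strains, and the site also matters.
5. Titer several clones with and without xylose, and calculate R as uninduced over induced CFU/mL. Require 1,000 or more and normal uninduced growth, since leakiness favors suppressors that could distort competition.
6. When R is near one, switch variants and try another locus, because extra picking is impractical.
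7. Estimate the correct fraction as p = f/(f + 1/R), where f is replacement frequency. Pick ln(0.05)/ln(1 − p) colonies for 95% confidence, and run a no-DNA control to reveal background.
8. Confirm marker loss and sequence the deletion, then book. Include a complemented strain so that fitness changes can be attributed to the gene.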